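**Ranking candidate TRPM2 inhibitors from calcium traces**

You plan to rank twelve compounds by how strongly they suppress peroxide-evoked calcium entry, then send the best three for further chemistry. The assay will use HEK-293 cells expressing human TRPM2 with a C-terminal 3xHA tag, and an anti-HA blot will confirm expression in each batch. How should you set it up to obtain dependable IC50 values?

Change the construct before dosing anything. Triple HA at this position nearly abolishes the channel's H2O2 response, leaving almost nothing to inhibit. ADP-ribose currents are small too, although the protein blots correctly and reaches the surface.

1. Place a stop codon immediately after the first HA copy, which largely restores function.
2. Compare H2O2-evoked Fura-2 signals in parallel single-HA, untagged and mock transfections.
3. Compare their current densities at matched ADP-ribose and pipette calcium.

Once the shortened construct responds well to both stimuli, use it for the inhibition curves.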